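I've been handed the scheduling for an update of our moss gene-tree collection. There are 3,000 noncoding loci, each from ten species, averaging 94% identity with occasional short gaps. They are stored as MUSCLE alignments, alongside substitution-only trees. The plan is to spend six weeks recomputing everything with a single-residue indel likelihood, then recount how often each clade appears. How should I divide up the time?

All six weeks would go into refining the last stage of a pipeline while an earlier estimate stays frozen. A more detailed model has no way of knowing which details the earlier software created. It explains artefacts as diligently as real events, and can end up no more accurate.

My frozen estimates are the alignments. If MUSCLE has stacked unrelated bases together, the new likelihood will assign them a shared origin and reconstruct indels accordingly. We might then announce changed clade counts as corrections when they are no better than the old ones.

I can't dismiss this because the mosses are similar. With ClustalW at about 94% identity, the indel model can forfeit its whole topological benefit and trail gaps as missing slightly, though it still does better on a score including branch lengths. Whether MUSCLE does the same is something I need to find out, and clade counts depend on topology.

So week one goes to a pilot. I'll simulate ten-species families, remove the gaps, realign with our archived settings and match the resulting identity and gap content to the collection. Both methods will run on true and realigned versions. From their rates of correct topologies I'll calculate 100 × (indel − missing) / max(indel, missing), bootstrapping over simulated trees. I'll book the other five weeks only if the realigned result is convincingly positive.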